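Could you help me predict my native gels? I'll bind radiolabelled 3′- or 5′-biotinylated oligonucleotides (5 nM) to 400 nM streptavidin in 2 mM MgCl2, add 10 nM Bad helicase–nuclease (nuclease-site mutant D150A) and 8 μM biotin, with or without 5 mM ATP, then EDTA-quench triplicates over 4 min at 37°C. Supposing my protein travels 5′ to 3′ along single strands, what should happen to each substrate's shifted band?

Let's draw each oligonucleotide with streptavidin on one end. At 400 nM streptavidin to 5 nM DNA, essentially all the label starts shifted. A motor travelling 5′ to 3′ runs into the block on the 3′ end and moves away from the one on the 5′ end. Once streptavidin is pushed off, 8 μM biotin keeps it off, since we have a fivefold excess over the 1.6 μM binding sites.

Now suppose we assigned the wrong polarity despite clean controls. Working backwards, we would need something else that releases label only with ATP. Residual nuclease activity could do that if translocation stimulated cutting between the label and the biotin, and our no-ATP lanes would miss it. But the mutant would have to cut a large share of the DNA within four minutes, at only two enzymes per strand. Removing a catalytic aspartate usually slows a nuclease by orders of magnitude. Also, 5 mM ATP binds most of our 2 mM magnesium, supplying the motor with MgATP while leaving little free metal for cleavage. Cutting is therefore an unlikely explanation, and any substantial shortening would put the product ahead of intact free oligonucleotide on the gel.

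So with ATP, we expect the shifted band of the 3′-biotinylated substrate to fade progressively over the four minutes, with a matching gain at the position of free oligonucleotide. How far it gets depends on the motor's displacement rate. The 5′-biotinylated substrate should stay essentially fully shifted. Without ATP, both should stay shifted, because spontaneous biotin dissociation takes far longer than our time course.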